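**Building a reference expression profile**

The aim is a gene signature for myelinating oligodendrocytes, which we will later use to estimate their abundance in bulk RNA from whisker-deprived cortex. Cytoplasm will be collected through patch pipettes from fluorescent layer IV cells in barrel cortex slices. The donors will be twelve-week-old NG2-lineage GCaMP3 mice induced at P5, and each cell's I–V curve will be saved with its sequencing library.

1. **Label linear cells as putative differentiating oligodendrocytes, and record that live fluorescence guided selection.** In one such mouse line at least, these cells are CC1+/NG2− but lack myelin basic protein (MBP), even at this age. A signature built from them would carry the wrong stage into every bulk estimate.

2. **Stain matched fixed sections for GFP, CC1 and MBP.** This shows whether labeled cells with sheaths exist in useful numbers.

3. **Stage pilot cells before paying for sequencing.** Fill with 5 mM biocytin, fix, and stain for MBP, CC1 and NG2, revealing the fill with streptavidin. Look for processes joining MBP+ sheaths. A negative counts only beside stained myelin at equal depth. Mbp transcripts cannot substitute, since they appear before sheaths do.

4. **Reconsider targeting if the pilot cells lack sheaths.** Where step 2 finds many labeled myelinating cells, try a reporter known to remain bright in them. Where it finds few, try labeling outside this line.

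5. **Build the signature only from cells with demonstrated MBP+ sheaths.** Postpone the bulk analysis until you have them.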